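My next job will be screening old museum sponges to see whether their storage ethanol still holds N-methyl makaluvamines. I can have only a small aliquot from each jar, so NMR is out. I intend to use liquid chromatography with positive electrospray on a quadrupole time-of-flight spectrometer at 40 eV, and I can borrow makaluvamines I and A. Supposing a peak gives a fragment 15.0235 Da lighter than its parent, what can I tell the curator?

That gap tells me a methyl radical departed, but it doesn't tell me the intact molecule had a methyl group. Makaluvamine I has none, yet it gives up •CH₃ and CH₄ with this ionisation, energy and type of instrument. I could easily credit a jar with the wrong chemistry.

So the borrowed compounds go on first, after calibration and a mass-bias measurement. I need to see what the methyl-free one, I, and the N-methyl one, A, do at my settings. For I, I'll look at m/z 173.058 and 172.051, making sure I can tell them from the nitrogen-containing losses that give 173.071 and 172.063.

The real identification will come from formula and full spectrum together. A parent at 202.0975 fits A, but also its isomer C, so I'll require the standard's fragment pattern and compare retention times too.

The curator will get names for the peaks that match. For those offering only the 15.0235 Da gap, I'll leave the methylation field unassigned.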